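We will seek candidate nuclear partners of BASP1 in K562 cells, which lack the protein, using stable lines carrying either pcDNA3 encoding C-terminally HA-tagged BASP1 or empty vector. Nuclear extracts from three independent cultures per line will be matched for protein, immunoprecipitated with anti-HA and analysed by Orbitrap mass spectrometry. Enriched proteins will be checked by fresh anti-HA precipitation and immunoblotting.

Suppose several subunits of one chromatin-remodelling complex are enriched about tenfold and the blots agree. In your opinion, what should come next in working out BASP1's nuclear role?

Let's start with what could give us tenfold enrichment without a meaningful partnership. We have tagged BASP1 and expressed it in cells that lack it, so could we have manufactured the association? The small C-terminal tag leaves the myristoylated N-terminus intact, and the empty-vector line accounts for proteins that bind the antibody or beads. Excess bait can favour weak contacts, but indiscriminate sticking would more likely give us chaperones and assorted abundant proteins than several subunits of one complex. BASP1 might also raise the abundance of those subunits, but background binding would need a roughly tenfold rise to explain our result, which is unlikely and would show in the input lanes.

Could DNA be bridging BASP1 and the remodeller? Repeating the same precipitation would reproduce that too. It would have to account for most of the recovery, in which case we would expect histones and many unrelated chromatin proteins to be similarly enriched. A selective result argues against it, and we can include Benzonase in the next pull-down.

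So we have a credible association, direct or indirect, and should now ask whether BASP1 uses this complex to regulate transcription. We first do a reciprocal precipitation of a core subunit, including cells that naturally express BASP1. Then we map BASP1 and the remodeller's ATPase by ChIP-seq or CUT&RUN in both K562 lines, alongside RNA-seq and ATAC-seq. WT1 targets deserve a close look, since BASP1 is a WT1 corepressor and K562 cells express WT1. If remodeller occupancy rises at BASP1 sites, we favour recruitment, whereas altered accessibility with unchanged occupancy suggests control of its activity. Finally, we acutely deplete or inhibit the ATPase in both lines. If the BASP1-dependent changes at shared sites disappear, we have tied the association to a nuclear function.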